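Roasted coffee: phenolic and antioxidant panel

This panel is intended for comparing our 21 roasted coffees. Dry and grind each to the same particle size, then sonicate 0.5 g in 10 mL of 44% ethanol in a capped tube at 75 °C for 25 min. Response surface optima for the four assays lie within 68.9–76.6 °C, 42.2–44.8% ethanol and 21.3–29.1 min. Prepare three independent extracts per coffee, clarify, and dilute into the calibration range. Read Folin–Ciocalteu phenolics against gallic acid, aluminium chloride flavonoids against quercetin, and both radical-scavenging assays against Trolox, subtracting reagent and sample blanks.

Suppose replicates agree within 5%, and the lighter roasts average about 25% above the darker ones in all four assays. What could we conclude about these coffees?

Warm aqueous ethanol and sonication release chlorogenic acids, other phenolics and soluble roasting products from ground coffee. Folin–Ciocalteu reagent measures the extract's reducing capacity, aluminium chloride detects compounds that form coloured complexes with it, and the two radical assays measure scavenging. All four respond to overlapping sets of compounds, so their extraction optima lie close together.

Could using one extraction for all four understate the values enough to matter? The chosen 75 °C, 44% ethanol and 25 min all fall inside the narrow range of optima, and a response surface is nearly flat near its peak. Any loss is probably a few percent at most, as a rough estimate, and it would be largely shared by all 21 coffees. To create the observed gap, this small shift in conditions would have to cost the darker roasts about a fifth of their yield while sparing the lighter ones, which is implausible. The single extraction is adequate.

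The 25% difference is well beyond the 5% spread among replicates. We can conclude that, among these coffees, the lighter roasts have on average about a quarter more extractable phenolics and flavonoids, expressed as gallic acid and quercetin equivalents, and about a quarter more radical-scavenging activity in Trolox equivalents per gram of dry coffee. This fits the progressive breakdown of chlorogenic acids during darker roasting.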